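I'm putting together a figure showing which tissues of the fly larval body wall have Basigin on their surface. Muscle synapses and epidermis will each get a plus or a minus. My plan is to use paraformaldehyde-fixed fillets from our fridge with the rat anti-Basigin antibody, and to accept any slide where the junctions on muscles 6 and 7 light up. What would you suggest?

Dissect fresh larvae for the epidermal entry. For unknown reasons, already fixed fillets can show good junctional staining and nothing in the epidermis, so your acceptance rule could pass a false minus.

Give the living tissue 15 minutes in detergent-free primary (1:100, room temperature). After three PBS rinses spaced 3 minutes apart, go straight into 4% paraformaldehyde for 18 minutes, followed by permeabilization and secondary. This reveals epidermal cell outlines resembling those from GFP protein traps, although the stain's specificity is unproven. Use the stored fillets for synapses, and score the epidermis from the fresh ones.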